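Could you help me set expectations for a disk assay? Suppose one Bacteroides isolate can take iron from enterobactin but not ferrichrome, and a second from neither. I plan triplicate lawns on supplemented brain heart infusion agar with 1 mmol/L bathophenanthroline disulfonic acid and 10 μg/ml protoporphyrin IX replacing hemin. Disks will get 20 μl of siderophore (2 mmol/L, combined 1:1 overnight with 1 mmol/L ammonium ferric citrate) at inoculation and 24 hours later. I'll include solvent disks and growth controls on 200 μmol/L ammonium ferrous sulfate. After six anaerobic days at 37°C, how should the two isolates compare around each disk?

A cell spread on this agar finds protoporphyrin IX but no hemin to use as an iron source, while the chelator captures free ferrous iron. Stored iron may support a few divisions, giving at most a faint haze, after which growth stalls. Brief exposure to air during plating or the second dose should be tolerated, since Bacteroides survive such exposures well. Siderophore begins diffusing outward within minutes and is replenished the next day, so it reaches cells that are viable and increasingly short of iron.

The main question is whether those cells could also receive iron from leftover ferric citrate, which would let both isolates grow regardless of siderophore uptake. After mixing, the solution contains 1 mmol/L siderophore and 0.5 mmol/L iron. Both siderophores bind iron one to one and far more tightly than citrate does, so a twofold excess and an overnight incubation should leave very little behind. Each dose carries only 10 nmol of iron, against roughly 25 µmol of chelator in a 25 ml plate. Any stray iron reduced in the anaerobic agar would therefore be trapped, and is unlikely to support a visible zone. A cell with the appropriate transporter can instead import the intact ferric complex, beyond the chelator's reach, and six days gives it ample time to form visible growth.

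The first isolate should therefore show a halo of growth around the enterobactin disk and none around the ferrichrome or solvent disks. The second should show no halo around any disk. Both should grow well on the ferrous sulfate control plates, made without the chelator, confirming that the second isolate's failure reflects its inability to use these iron sources.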